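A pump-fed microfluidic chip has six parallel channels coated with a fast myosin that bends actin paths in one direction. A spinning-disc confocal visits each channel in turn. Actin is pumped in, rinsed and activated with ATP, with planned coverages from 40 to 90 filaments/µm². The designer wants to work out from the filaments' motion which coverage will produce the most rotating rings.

A quick scan of this series could wrongly suggest that the chip barely supports rings, because every channel is overloaded. Pumping aligns filaments, so they initially stream lengthwise. A ring requires both encounters between filaments and escape from those streams. Encounters become sufficient around the onset of collective motion, roughly 5–20 filaments/µm², while further crowding apparently hinders escape. The best coverage should therefore lie near that onset. Centre the series on 15, include lower values because the minimum is unknown, and compare persistent rings 10–20 minutes after ATP arrives.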